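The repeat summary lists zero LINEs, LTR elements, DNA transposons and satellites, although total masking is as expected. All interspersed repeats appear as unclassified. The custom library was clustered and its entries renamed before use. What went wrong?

Renaming almost certainly removed the classification from the FASTA headers. RepeatMasker reads it from a suffix in the form >name#class/subclass, such as >fam12#LINE/L1. Without that, sequences still mask normally but count as unclassified.

Compare the headers with the original library. The suffix must belong to the first word, with no preceding space, and use RepeatMasker's class names. Restore it from your renaming table or clustering output. If the mapping is lost, or the originals were never classified, run RepeatClassifier on the clustered library.

Test on one scaffold, then rerun RepeatMasker to regenerate the summary. Your existing masked genome is still fine for gene prediction.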